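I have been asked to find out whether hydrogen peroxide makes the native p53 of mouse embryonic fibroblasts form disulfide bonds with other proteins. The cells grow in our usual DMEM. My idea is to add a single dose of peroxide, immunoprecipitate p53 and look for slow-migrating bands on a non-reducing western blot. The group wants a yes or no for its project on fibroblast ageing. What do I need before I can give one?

A quick "no" from one blank lane could blame the protein for something the medium decided. Our DMEM has 4.5 g/L glucose. In HEK293T cells overexpressing p53, a peroxide bolus gives no clear complexes in that medium, yet after low-glucose culture it gives about as much as diamide. That isn't established for native p53 or fibroblasts, so I need both media.

I'll split one culture into 4.5 and 1 g/L glucose, trying both overnight and several days of adaptation. Each medium gets untreated, peroxide and diamide dishes, harvested at about 15 minutes. I'll block thiols with N-ethylmaleimide, lyse with iodoacetamide, immunoprecipitate and run everything with and without reductant. A band counts as induced only if it disappears on reduction and is stronger than in untreated cells from the same medium.

If peroxide works in both media, I'll keep our usual DMEM. If only diamide works, I'll try continuous peroxide from glucose oxidase. If peroxide works only in low glucose, I'll continue there and report both results with their glucose concentrations.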